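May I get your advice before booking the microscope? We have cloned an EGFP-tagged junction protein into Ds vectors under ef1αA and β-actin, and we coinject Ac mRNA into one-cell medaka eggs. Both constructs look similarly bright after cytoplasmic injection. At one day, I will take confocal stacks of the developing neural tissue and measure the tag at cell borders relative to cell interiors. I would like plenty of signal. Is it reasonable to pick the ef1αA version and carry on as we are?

Yes, carry on with ef1αA in the cytoplasm. Similar results from those promoters can mislead when someone wants the most protein from homogenized whole eggs. In that setting, ef1αA does severalfold better in yolk while β-actin does not, and it makes no difference which part of the egg made the protein.

Your measurement comes from neural cells within the embryo. Protein elsewhere contributes nothing to it, and because material moves poorly from yolk to embryo in medaka, changing sites would leave you with fewer labeled cells.

For the imaging session, I suggest the following:

1. Position each one-cell egg with the cell facing the needle, and deliver your usual mixture into the cytoplasm.
2. Incubate as normal, keeping some uninjected siblings to assess autofluorescence.
3. Select normally developing embryos with label in the neural region. Patchy expression is expected after plasmid injection.
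4. Collect unsaturated stacks at fixed settings, favoring moderately bright cells, since excess protein can mislocalize.
5. Subtract background, calculate the border-to-interior ratios, and summarize them by embryo.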